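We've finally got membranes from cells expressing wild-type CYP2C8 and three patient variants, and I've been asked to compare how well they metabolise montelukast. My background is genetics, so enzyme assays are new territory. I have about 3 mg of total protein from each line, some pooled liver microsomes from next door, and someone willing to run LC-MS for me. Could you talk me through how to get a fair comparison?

Compare initial rates of 36-hydroxymontelukast formation per pmol of CYP2C8, because otherwise expression differences will masquerade as activity differences. Quantify CYP2C8 by western blot against a recombinant standard, or by targeted proteomics. A CO difference spectrum measures properly folded enzyme but may use too much material. Check cytochrome c reductase activity too, since CYP2C8 needs its reductase partner.

Aliquot the membranes and store them at -80 °C. Practise on the liver microsomes, then use wild type to find conditions where product rises linearly with time and protein, consuming under 20% of substrate. Check that these hold for the variants.

Start with 100 µL reactions containing 0.05 mg/mL protein in 100 mM potassium phosphate, pH 7.4, with under 0.5% organic solvent. Warm to 37 °C, add 1 mM NADPH, and stop after 10 minutes with two volumes of cold acetonitrile containing internal standard. Spin and submit the supernatant, with metabolite standards.

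Run eight concentrations, roughly 0.01 to 2 µM, in duplicate on three days, with all four lines together. That uses about 0.25 mg each, plus controls. Include a no-NADPH control for each preparation, and untransfected membranes with NADPH. Fit Michaelis-Menten curves and compare Vmax/Km, reporting expression separately.

Montelukast is sticky and light sensitive, so equalise total protein with control membranes, use low-binding tubes and shield them from light. Non-metabolic loss may still differ between preparations and pass for a difference in activity, so measure montelukast in each no-NADPH control and report that concentration alongside the nominal one. If the metabolite standard is unavailable, its peak area ratios still give relative activity.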